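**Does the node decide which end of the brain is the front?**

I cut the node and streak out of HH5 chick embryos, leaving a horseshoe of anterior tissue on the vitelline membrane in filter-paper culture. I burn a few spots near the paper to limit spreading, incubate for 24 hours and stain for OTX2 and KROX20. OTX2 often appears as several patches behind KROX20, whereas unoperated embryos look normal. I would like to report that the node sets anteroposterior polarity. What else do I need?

**Best answer**

You need to repeat this with the horseshoe pushed shut and tightly confined, because tissue movement alone can produce your pattern. Your cut splits the neural plate. With an open slot and room to spread, the halves fold independently, grow forwards, collide and protrude backwards into the gap. That carries OTX2-positive forebrain and midbrain behind KROX20-positive hindbrain, often inside out and in pieces.

1. Cut just ahead of the node and any emerging axial mesendoderm, back along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. Remove the excised tissue, and clear yolk and saline from the explant and nearby membrane.
3. **Push the sides together** with an eyelash knife until they touch along the midline.
4. **Burn a close barrier around the whole explant**, making small spots in the membrane with a soldering iron at about 250°C. Extraembryonic tissue spreads outwards, so your few distant spots leave too much room.
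5. Check that the edges still touch, record the orientation and incubate for about 24 hours.
6. Co-stain every explant for CHORDIN and analyse positives separately, since node tissue can persist or regenerate.

Include tightly confined intact embryos, which should pattern normally, and stage-matched explants that keep their node. Expect a healed midline with OTX2 ahead of KROX20, although roughly a third of explants at your stage may lack KROX20. Ventral markers will be missing without axial mesendoderm.

The evidence for this fix is example movies and stains, with no measured inversion rates or burn distances. Closure and confinement were tried together, so use both. Pilot a distance that holds the slot shut without scorching tissue, and film some cultures to investigate any remaining reversals.

Normal order in CHORDIN-negative explants would show only that coarse patterning can proceed without the node after excision.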